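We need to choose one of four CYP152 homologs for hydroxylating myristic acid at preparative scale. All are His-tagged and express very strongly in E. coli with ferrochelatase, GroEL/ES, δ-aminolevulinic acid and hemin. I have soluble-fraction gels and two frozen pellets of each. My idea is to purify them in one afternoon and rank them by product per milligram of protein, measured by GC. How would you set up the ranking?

Incubate each clarified lysate with hemin before purifying, then rank the enzymes by turnover per heme. Supplemented cultures can leave around half of an overexpressed CYP152 without its cofactor, and the fraction differs between homologs. A ranking per milligram could therefore reject your best catalyst simply because it was poorly loaded.

1. Clear each lysate, precipitate nucleic acids with 0.1% (v/v) polyethylenimine, and centrifuge.
2. Multiply total lysate protein in mg by 0.02 to get mg of hemin. Add that amount and allow 16 hours, ideally chilled and covered.
3. Remove the precipitate, purify on Ni-NTA, and desalt. The columns clear surplus hemin.
4. Determine heme by pyridine hemochromagen and protein by Bradford, and calculate their molar ratio. It should level off near three-quarters.
5. Confirm that myristic acid shifts the Soret band toward 390 nm, since loosely stuck hemin also counts in the heme assay. Run your GC reactions at equal heme concentrations.

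It is not established that heme loaded this way is equally active. Purify the second pellets untreated and compare turnover per heme before committing to a winner.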